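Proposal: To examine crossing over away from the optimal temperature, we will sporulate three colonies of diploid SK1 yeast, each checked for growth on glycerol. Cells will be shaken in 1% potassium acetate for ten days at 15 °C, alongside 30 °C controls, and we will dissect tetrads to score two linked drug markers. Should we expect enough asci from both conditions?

Review: Respiratory mutants are a familiar reason for failed sporulation, but the glycerol check excludes those colonies.

You are taking a routine method outside its usual conditions, and a method can give out before the organism does. For SK1 this happens near the upper temperature limit. At 37 °C, liquid cultures barely sporulate while plates do well, for unknown reasons, so flasks would falsely suggest that meiosis is blocked.

Your unusual temperature, however, is 15 °C, where the two methods perform comparably, and 30 °C is routine for liquid sporulation. Expect usable asci from both, with the cool cultures developing more slowly. Keep the flasks, harvest on day ten, count four-spored asci separately from incomplete ones, and dissect as proposed.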